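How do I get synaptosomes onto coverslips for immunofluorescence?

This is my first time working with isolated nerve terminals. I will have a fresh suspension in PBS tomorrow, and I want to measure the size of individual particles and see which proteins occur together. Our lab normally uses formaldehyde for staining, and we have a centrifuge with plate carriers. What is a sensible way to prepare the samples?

Fix with 2–2.5 mM ethylene glycol bis(succinimidyl succinate), or EGS, for 10 minutes. Formaldehyde clumps free synaptosomes even when used briefly, chilled and quenched, inflating sizes and overlap.

Stop the reaction with 50 mM glycine for 30 minutes at 4°C, then leave the suspension on polylysine coverslips for an hour. Opposite charges provide attachment, so neither your centrifuge nor crosslinking to the glass is needed.

Keep pelleting and waiting to a minimum, since aggregates also form without fixative. Before believing colocalization, stain the largely exclusive markers VGLUT1 and VGAT. Double positives suggest aggregates.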